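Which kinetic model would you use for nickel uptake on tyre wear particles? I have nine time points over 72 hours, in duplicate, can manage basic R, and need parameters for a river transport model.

I'd use a reversible first-order model with a free intercept, because it gives adsorption and desorption constants for a transport model. Pseudo-second-order often fits well, but its constants transfer poorly beyond your batch conditions.

1. Calculate uptake, q, correcting for wall losses and nickel leached from the particles, using particle-free and unspiked controls.
2. Omit any time-zero points and fit the rest, without averaging or linearising, using fit <- nls(q ~ qe - (qe - q0)*exp(-k*t), data = d, start = list(qe = max(d$q), q0 = min(d$q), k = 0.2)), with t in hours. Here q0 represents fast early uptake while diffusion layers develop. Forcing the curve through zero can inflate k severalfold while appearing to fit well.
3. Calculate Kd = qe/Ce in L/g, where Ce is the dissolved concentration at equilibrium.
4. With particle loading S in g/L, the desorption constant is roughly kdes = k/(1 + Kd*S), and the adsorption constant is kads = Kd*kdes. Your river model then uses dq/dt = kads*C - kdes*q. This is safest below 10% nickel depletion.

Plot the residuals against time. If q0 is negligible and fixing it at zero barely changes k, drop it. If it's large, add an instantaneously equilibrating fraction to the river model, which is about as much complexity as nine times will support. If uptake is still rising at 72 hours, Kd and k are poorly constrained, so add samples at 7 and 14 days. If equilibration is much faster than river travel time, Kd alone will do.

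This assumes a linear isotherm and reversible binding, so check both with a few realistic nickel concentrations and one desorption run in your river water, which also tests kdes.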